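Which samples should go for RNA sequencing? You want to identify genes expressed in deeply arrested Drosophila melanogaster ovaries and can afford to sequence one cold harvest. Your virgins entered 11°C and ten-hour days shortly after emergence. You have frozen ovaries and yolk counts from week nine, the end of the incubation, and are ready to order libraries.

Establish when your strain has the least yolk before paying for sequencing. Deep arrest is usually a brief period around the third week. Roughly half of females can carry yolk during weeks one and two, and a similar share carry it by weeks six to nine while still cold. Your frozen pool may thus contain many reactivated ovaries, whose egg-building transcripts you would attribute to dormancy.

Start a new cohort and examine it at transfer and after 1, 2, 3, 4, 6 and 9 weeks. Each time, dissect four or more independent groups of about ten, and calculate the fraction with any chamber at or past stage 8. Record degeneration and the leading stage, and freeze ovaries from parallel vials. Sequence the harvest with the lowest fraction, reporting that fraction alongside the expression data, since some backgrounds retain considerable yolk even then.

If only one new harvest is feasible, take it at three weeks and check its yolk incidence. That date has limited support across laboratories and may differ in yours.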